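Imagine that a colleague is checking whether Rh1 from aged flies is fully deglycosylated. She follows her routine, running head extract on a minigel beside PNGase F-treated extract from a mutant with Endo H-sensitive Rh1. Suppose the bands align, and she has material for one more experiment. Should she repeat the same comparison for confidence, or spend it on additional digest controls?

The controls are the better investment. Repeating the alignment would show that it is reproducible, while leaving open whether Rh1 with one sugar would land in the same place.

Endo H supplies that test because it leaves a single GlcNAc. Rh1 cut this way can migrate just behind its PNGase F product. The sugar probably accounts for the lag, although the charge introduced when PNGase F converts asparagine to aspartate could too. Support for the effect is modest, and her minigel may not reveal it.

She should digest mutant extract completely with each enzyme, match buffers, and run duplicate lanes of untreated extract, each product and the stopped products combined. Aged-fly Rh1 belongs alongside, both untreated and exposed to each enzyme.

Only a reproducible doublet in the combined lane makes alignment informative. A band level with the PNGase F product and unmoved by either enzyme would then fit an absence of N-glycan, without proving it. She should run these controls, and leave "fully deglycosylated" out of her report until mass spectrometry backs it.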